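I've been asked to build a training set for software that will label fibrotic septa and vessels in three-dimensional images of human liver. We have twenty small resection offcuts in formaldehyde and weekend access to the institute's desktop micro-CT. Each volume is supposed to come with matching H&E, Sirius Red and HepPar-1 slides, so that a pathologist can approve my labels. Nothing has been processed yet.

I can't label boundaries that the scanner never records, so preparation comes first. Embedding all twenty would be a gamble. Unstained wax blocks yield cellular detail in some labs, but experience is mixed and liver can be awkward.

I'll spend the first weekend on one slim paraffin core, with a long scan, drift correction and phase retrieval. Its own stained sections will tell me what I missed. If I can track sinusoids from slice to slice, paraffin will do.

Otherwise, my strongest option is to freeze-dry, since a protein edge has about triple the density jump against air that it has against wax. Would eosin be easier? It may add too little, and heavy staining would limit later work. I'll go without.

I'd need spares to settle acid concentration, timings and scanner settings, and I must ask whether our dryer can take ethanol. The tissue is already fixed, so I'd start with acetic acid, then wash with phosphate-buffered saline and desalt with ultrapure water. Ethanol dehydration, snap-freezing and lyophilisation to a steady weight follow. Each piece must then sit motionless in a dry, sealed, thin-walled holder, without wax or glue wicking in.

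For the dry scan, voxel size is effective pixel size × R1/(R1 + R2). With 10 µm pixels, a source-to-sample distance R1 of 15 mm and a sample-to-detector distance R2 of 135 mm, I get 1 µm. That should put several voxels across a sinusoid.

Then I'd rehydrate, embed in paraffin, cut and stain. All three stains should survive, but that rests on little evidence, so I'll compare them with adjacent tissue processed conventionally.

The labels need care too. The layout should mostly hold, yet volume could drop to around 30% and length to two-thirds. I'll measure each piece before and after drying, and exclude cracks and ice damage so that the software doesn't learn them as vessels. Finally, I'll register slides using vascular landmarks, allowing for warping during re-embedding.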